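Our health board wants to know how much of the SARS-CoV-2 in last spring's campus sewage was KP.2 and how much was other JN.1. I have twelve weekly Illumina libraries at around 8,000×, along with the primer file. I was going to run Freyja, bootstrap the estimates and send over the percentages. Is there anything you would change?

Fit individual haplotypes with WEPP, and only afterward total them by lineage. Real genomes carry mutations beyond their lineage's single barcode, sometimes a relative's, so Freyja can trade abundance between JN.1 and KP.2. Even 8,000× cannot correct that, and bootstraps will not show it.

Provide your reads, primers, reference and the full lineage-labeled mutation-annotated tree covering that spring, including ancestral nodes. Add the fitted proportions into KP.2 with all its descendants, and the remaining JN.1, resolving aliases in both. If haplotypes your reads cannot distinguish straddle that boundary, report one combined figure.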